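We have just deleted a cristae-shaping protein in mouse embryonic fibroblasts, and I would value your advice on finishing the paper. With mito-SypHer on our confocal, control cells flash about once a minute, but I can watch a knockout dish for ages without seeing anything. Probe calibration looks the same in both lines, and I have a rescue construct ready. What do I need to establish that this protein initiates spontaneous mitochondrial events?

Record TMRM together with SypHer in every cell, and detect your events in TMRM. A flash is the alkalinization that accompanies a transient depolarization, so flash rate equals depolarization rate multiplied by coupling, the fraction of depolarizations that flash. Your knockout could depolarize normally and have almost no coupling. Calibration cannot exclude this, and neither can using TMRM only to confirm flashes you already found.

1. Load 20 nM TMRM to begin with. At 37°C, excite SypHer at 488 nm and TMRM at 561 nm concurrently, at least once per second. Both lines need polarized mitochondria, adequate TMRM signal and a responsive probe in the matrix.

2. Looking only at TMRM, mark abrupt losses that recover. Derive the threshold from your baseline noise, as there is no universal value. Count a synchronous region once, and afterwards use SypHer to exclude focus drift.

3. Call an event coupled if SypHer rises above noise in that region within about one frame of onset. The recoveries need not match.

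4. Calculate depolarizations per minute and coupled events divided by all depolarizations for each cell. A cell without events has zero frequency and undefined coupling. Aim for 60–200 depolarizations per condition over at least three experiments.

5. Compare the measures separately. Lower frequency supports a role in initiation, whereas lower coupling points to the pH response.

6. Repeat both measurements with your rescue construct, allowing that recovery may be partial. Assess cell health, because apoptotic stress reduces coupling before cytochrome c release.

Low coupling would mean only that no pH response was detectable. It would not identify a mechanism or implicate fusion, since cells without mitofusins still flash.

Not every lab finds the same relationship between these signals. Test it in your untreated controls, where coupling should be around 90% or more, before interpreting the knockout.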